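Is identical treatment always a fair test?

Primary lung cells need fibroblasts in culture. Give those same fibroblasts to lung cells derived from stem cells, and they lose their characteristic markers. The matched experiment then understates how alike the two populations can be.

Or take platelet testing in citrated blood. Calcium in the diluent improves the response to an activating peptide after the blood has rested, but apparently loses to plain saline just after collection. The cause is unknown. What the cases share is that the common condition helps decide the result.

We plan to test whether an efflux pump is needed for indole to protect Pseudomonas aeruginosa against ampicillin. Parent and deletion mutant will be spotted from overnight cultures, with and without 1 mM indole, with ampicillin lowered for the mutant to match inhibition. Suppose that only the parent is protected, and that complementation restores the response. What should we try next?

One condition would still be shared by two different strains, and it was selected for just one of them. A candidate tested outside its working range can seem to have no ability at all. Our 1 mM is like the fibroblasts, and we could mistakenly call the pump indispensable. Complementation wouldn't expose that, since it would also reverse a shift in range.

Mutations can change how much indole protects, and efflux mutants can need less. That direction comes from observation, and its explanation is unproven. So keep the adjusted ampicillin and try 0, 0.1, 0.25, 0.5 and 1 mM indole, separately enclosed, with antibiotic-free partners. If necessary, extend to 0.05 mM and a tolerated 2 mM. Until then, report only that protection wasn't detected at 1 mM.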